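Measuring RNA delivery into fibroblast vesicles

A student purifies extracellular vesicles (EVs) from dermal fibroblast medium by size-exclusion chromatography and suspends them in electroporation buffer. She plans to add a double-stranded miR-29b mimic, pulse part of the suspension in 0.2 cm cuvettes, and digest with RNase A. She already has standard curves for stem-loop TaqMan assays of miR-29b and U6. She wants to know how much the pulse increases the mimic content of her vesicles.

A pulsed-to-unpulsed comparison works when little external cargo survives cleanup. With loaded cargo L and background B, the ratio is roughly (L + B)/B, so a large background drives it toward one. This happens when EVs are held on antibody-coated beads, which adsorb mimic and retain some through washing and RNase A. Such beads need blocking with poly(A) carrier RNA before they meet the cargo.

These vesicles were purified by size exclusion and are free in suspension. There are no capture beads to block, so the ordinary procedure applies. Carrier should be omitted, since it can lower measured loading in free EVs.

1. Add mimic directly to the suspension. A reasonable starting concentration is 10 ng/µL, or about 0.7 µM.
2. Divide the mixture equally, reserving one portion as the unpulsed control.
3. Test buffer alone for arcing, then apply short pulses to the samples. Voltage equals field times gap, so the customary 1 kV/cm requires 200 V here.
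4. Transfer every portion promptly into 5 mM EDTA to limit aggregation, and rest it on ice for 45 minutes.
5. Digest external RNA, starting with 200 µg/mL RNase A for 20 minutes at room temperature.
6. Recover the vesicles identically from each portion, extract RNA with a denaturing lysis reagent, and run both assays.
7. Calculate enrichment as E_cargo^ΔCt_cargo divided by E_U6^ΔCt_U6. Each E is the amplification factor per cycle from the standard curve, and ΔCt is the unpulsed Ct minus the pulsed Ct.

Enrichment reproducibly above one indicates that pulsing increased the protected mimic. Because pulses can also produce RNase-resistant aggregates, the student should treat a parallel sample with detergent plus nuclease. RNA enclosed by a membrane should become digestible once that membrane dissolves. If the signal disappears, she can report the enrichment as loading.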